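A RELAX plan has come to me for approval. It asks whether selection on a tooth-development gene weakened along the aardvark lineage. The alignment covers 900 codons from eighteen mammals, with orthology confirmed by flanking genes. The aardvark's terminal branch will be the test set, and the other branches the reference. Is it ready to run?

The obvious fear is a stray paralogue, but the flanking genes settle that. What catches my eye is the single K assigned to everything under test, because a summary of several parts can conceal one that goes its own way. When a whole clade is labelled, one subclade can drive significant intensification while another is relaxed, and they need separate tests.

For that to happen, though, the test set must contain more than one lineage. This one contains a single branch. No sister group shares its K, and there are no subclades to separate. The estimate will describe exactly the lineage that the question names.

I'll approve the plan as written, with one run of the aardvark branch against the reference, and report its K and p-value for that lineage.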